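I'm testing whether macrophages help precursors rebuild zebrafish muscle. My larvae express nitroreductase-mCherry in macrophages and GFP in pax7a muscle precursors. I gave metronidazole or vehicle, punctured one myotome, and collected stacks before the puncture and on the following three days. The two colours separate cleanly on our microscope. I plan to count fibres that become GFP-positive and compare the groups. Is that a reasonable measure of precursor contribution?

Your lineage label, GFP, is in different cells from those you kill. That matters because ablating mCherry-tagged precursors and then wounding can turn injured fibres briefly red without fusion, probably through uptake of released protein. Your dying macrophages contain no GFP to release, so they cannot create false green fibres.

Go ahead as planned. Using constant settings, count fibres that are green after wounding but were not green beforehand. Compare treated and vehicle larvae at matched times and wound sizes, taking one count per larva at each time.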